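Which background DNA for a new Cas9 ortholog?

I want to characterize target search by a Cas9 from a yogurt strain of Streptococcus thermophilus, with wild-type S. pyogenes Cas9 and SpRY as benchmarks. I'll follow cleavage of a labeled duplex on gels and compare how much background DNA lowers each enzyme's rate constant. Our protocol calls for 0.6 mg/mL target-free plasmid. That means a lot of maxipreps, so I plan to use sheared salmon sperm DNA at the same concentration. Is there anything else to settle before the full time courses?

Settle the dose first, because equal masses of those DNAs can inhibit very unequally. At about 0.6 mg/mL, both slow the fast phase of wild-type S. pyogenes Cas9 a few-fold, but with salmon DNA cleavage can level off at only about a fifth of the target. Your rate constants would hide that loss. SpRY, like its relative SpG, cuts slowly amid plasmid and gives no detectable product amid that much salmon DNA, so you stand to lose a benchmark altogether. Your ortholog may or may not respond similarly, and the wild-type plateau may shift with your guide, buffer and DNA stock.

1. Set up each enzyme with its intended guide in three backgrounds: no competitor, plasmid at 0.6 mg/mL and your own salmon DNA at 0.6 mg/mL.

2. Quench samples at about 1 minute, 10 minutes and 2 hours. In each lane, divide the product signal by the sum of product and uncut target. Don't rescale to the last time point, since that makes a stalled reaction look complete.

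3. If the backgrounds disagree or a curve stays flat, try less competitor before you try longer incubations. Run separate series for the two DNAs at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Keep the low end, as even plasmid slows SpRY at around 0.01 mg/mL.

4. Within each series, look for a dose at which all three enzymes make measurable product.

5. Collect full curves at that dose for up to 2 hours and fit F(t) = A1(1 − exp(−k1·t)) + A2(1 − exp(−k2·t)). Let the amplitudes A1 and A2 float as fractions of total target, and drop the second term if it is poorly defined.

6. Report the competitor and its dose with every amplitude and rate.

Make the straight substitution only if both rates and plateaus agree. For now, prepare enough plasmid for the pilot and run those nine reactions first.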